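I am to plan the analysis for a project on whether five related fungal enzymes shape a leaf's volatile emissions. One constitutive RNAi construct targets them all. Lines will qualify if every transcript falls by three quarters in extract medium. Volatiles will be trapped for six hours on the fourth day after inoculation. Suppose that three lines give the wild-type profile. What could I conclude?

A null result would rest on every member being disabled at a time and place where nobody had looked. When an intervention misses part of a group, that part can cover for the rest, and the group seems unimportant. I think of cells transfected with several plasmids, where many marker-positive cells don't express the full set. The reason is unknown, but presuming completeness understates the effect.

My presumed complete set is five silenced genes. If some were active in the leaf, I might wrongly write that the family doesn't affect emissions. Agreement between lines wouldn't protect me, as they could share the same gaps. I could say only that these lines emit normally.

Targets suppressed in culture can escape in the host, or climb above wild type. The evidence is thin and cross-regulation is only a possible cause, so I can't guess which would. I'll move the qualifying test into leaves, measuring every target early and on day four against fungal references and matched wild type, with three biological replicates. I'll repeat it on the leaves used for trapping, and limit any conclusion to genes silenced there.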